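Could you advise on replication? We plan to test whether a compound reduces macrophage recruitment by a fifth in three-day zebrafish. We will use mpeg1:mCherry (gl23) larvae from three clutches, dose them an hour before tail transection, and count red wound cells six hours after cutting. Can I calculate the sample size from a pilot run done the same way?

Consider first what the pilot would measure, given that one colour decides what counts. When something else shares an identifying sign, replication only makes the mixed total more precise. Plant biologists face this with pink root nodules, normally scored as infected: hormone-treated chickpeas can form pink ones without the symbiont, however many you examine.

In your wounds, the extra contributors are neutrophils. A compound that blocked only them could lower the red count by about the amount you seek, giving a convincing but false macrophage effect.

Your line labels some neutrophils, so allow time to cross it to mpx:GFP (i114) before the pilot. Expect roughly 14% of labelled wound cells to carry both colours, and don't borrow the 2% typical of colour-swapped lines. Score uniformly double-positive cells as neutrophils in every group. Then calculate your sample size from the mean and variance of red-only cells per larva, allowing for differences between clutches.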